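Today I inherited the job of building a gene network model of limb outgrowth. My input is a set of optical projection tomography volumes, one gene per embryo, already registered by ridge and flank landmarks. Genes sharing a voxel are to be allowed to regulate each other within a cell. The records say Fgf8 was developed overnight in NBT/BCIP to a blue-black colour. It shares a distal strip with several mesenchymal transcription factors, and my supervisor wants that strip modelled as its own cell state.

The blue-black Fgf8 stain is what stops me, because it sits in the same thin ridge that supplied the landmarks. That much precipitate blocks autofluorescence, so whoever registered these limbs probably could not see the ridge. I might have guessed that the signal would be thrown outward, away from the mesenchyme. In fact it gets mapped into the mesenchyme, which would produce just this strip. My model could acquire a nonexistent cell state and mistake signalling between tissues for regulation within cells.

Before fitting anything, I need to do the following.

1. I will open the unwarped scans, look for holes in the anatomy, and see whether Fgf8 stays within the ridge.
2. I will request new Fgf8 specimens detected with a peroxidase-linked antibody and fluorescent tyramide, with no glutaraldehyde. Any chromogenic repeats should use a development time shown by trial scans to spare the anatomy.
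3. I will register them to an unstained, stage-matched limb fixed in 4% paraformaldehyde and 0.2% glutaraldehyde. Ridge, flank junction and proportional axial points will define a thin-plate spline, which I will check on anatomy before transforming expression.
4. I will use voxelwise medians from at least four or so limbs, remembering that pooling the old scans would simply preserve their common error.
5. I will put markers of separate, touching tissues through the same pipeline. There is no established figure for this error, so their overlap must set the depth I regard as undecidable.

Even the new maps will probably only narrow the strip. They cannot tell me reliably which side of the boundary a transcript is on, so the model will have ridge and mesenchyme as separate compartments, with genes assigned from sections. Some genes may truly occupy both. Meanwhile, I can use the existing volumes for broad patterns, but the extra cell state stays out unless double labelling supports it.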